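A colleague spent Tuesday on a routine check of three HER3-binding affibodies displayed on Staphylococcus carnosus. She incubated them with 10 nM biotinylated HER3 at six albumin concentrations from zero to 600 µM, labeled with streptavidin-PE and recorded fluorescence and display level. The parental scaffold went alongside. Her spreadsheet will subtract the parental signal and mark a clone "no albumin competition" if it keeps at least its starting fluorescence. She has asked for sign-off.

The pass rule cannot be approved yet, because it assumes that an unhindered binder gives a level line. In this assay, albumin near blood concentration can increase the signal from target binders. That gain could cancel a partial loss to competition and let a compromised affibody pass. The parental scaffold captures no HER3, so it gets no such gain and subtracting it corrects nothing beyond background.

She should repeat all six concentrations with an unrelated HER3 binder beside the candidates, after confirming that it and the display tag lack albumin affinity. For each construct, she should plot background-corrected PE per unit of display, relative to its own zero-albumin tube.

The reference curve then becomes the standard for passing. A candidate that climbs with it, while negatives remain dark, has retained binding. This does not demonstrate better affinity. A candidate that stays level or falls while the reference climbs needs follow-up for competition, starting with a second reference.

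Support for this effect is narrow and its cause is untested, so she must measure its size with HER3.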